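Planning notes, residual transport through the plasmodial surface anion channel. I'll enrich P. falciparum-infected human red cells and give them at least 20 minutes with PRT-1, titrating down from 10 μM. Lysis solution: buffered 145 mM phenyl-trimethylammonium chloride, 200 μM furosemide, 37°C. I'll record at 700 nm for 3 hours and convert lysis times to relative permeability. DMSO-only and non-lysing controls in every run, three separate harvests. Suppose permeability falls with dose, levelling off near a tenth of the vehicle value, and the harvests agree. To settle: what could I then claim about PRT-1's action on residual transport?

The obvious reading is that PRT-1 inhibits the phenyl-trimethylammonium uptake that persists when furosemide blocks the channel's main transport component. Solute entry drives swelling and lysis, so a tenth of the vehicle permeability corresponds to roughly tenfold longer to reach the same degree of lysis.

Could furosemide itself be creating the effect? It is present at 200 μM in both the DMSO and PRT-1 samples, so its own inhibition is already in the baseline. PRT-1 is at least twentyfold less concentrated and could not appreciably change the free furosemide by binding it. Removing furosemide would speed lysis anyway. What remains is a special cooperation between the two at the channel, which nothing here suggests. Furosemide is already far above the concentration needed to block the main component, and this solute's residual uptake is defined by its resistance to that block. Even cooperative binding would still mean that adding PRT-1 shuts down transport that furosemide alone leaves open.

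The straightforward reading holds. I can claim that PRT-1 reproducibly and dose-dependently inhibits residual, furosemide-resistant phenyl-trimethylammonium transport in infected red cells, by about 90% at maximum. I will fit the dose response with a free lower plateau and report the half-maximal concentration and its variation across the three harvests, stating the conditions of 200 μM furosemide and 37°C. Locating the binding site is a separate question that this claim does not depend on.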